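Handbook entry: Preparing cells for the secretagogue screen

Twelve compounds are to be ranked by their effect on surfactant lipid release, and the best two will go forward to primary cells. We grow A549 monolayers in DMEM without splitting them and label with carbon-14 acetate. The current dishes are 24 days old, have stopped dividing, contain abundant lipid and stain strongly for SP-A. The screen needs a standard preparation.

1. Reseed at about 3,000 cells/cm². Arrest, stored lipid and SP-A look like maturity, but at this age they accompany failing metabolism, cell death and almost no phosphatidylglycerol synthesis.
2. Label serum-free from day 5 and harvest on day 7, when secretion per unit protein is near its peak. That date is approximate, so compare days 4, 7 and 10 if conditions differ.
3. Rank by medium lipid counts/mL × volume ÷ cell protein, which corrects for biomass.
4. Stain unlabelled parallel wells with annexin V and propidium iodide, because lipid from dying cells can create false hits.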